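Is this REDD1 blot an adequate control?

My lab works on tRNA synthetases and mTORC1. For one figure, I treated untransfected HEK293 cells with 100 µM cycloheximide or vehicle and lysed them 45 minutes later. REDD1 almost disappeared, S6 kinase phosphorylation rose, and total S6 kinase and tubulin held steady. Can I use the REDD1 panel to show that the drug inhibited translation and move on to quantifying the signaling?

Yes, you can. REDD1 becomes an unreliable guide when a synthetase has been depleted for days and someone takes an unchanged band to mean that translation is intact. Over that period, production and degradation can both adapt, and a normal level can accompany a severe deficit.

Your cells were lysed after 45 minutes, so there were no days of adaptation. REDD1 turns over within minutes, and when its production stops, the existing pool quickly drains. Its disappearance after a standard blocking dose of cycloheximide is the expected sign that the drug worked. Long-lived proteins such as tubulin should barely change in that time, which also agrees with your blot. You do not need metabolic labeling for this claim.

Go ahead and quantify unsaturated exposures. Divide phosphorylated S6 kinase by total S6 kinase in each sample, express the ratio relative to vehicle, and summarize your independent replicates. Show both kinase panels next to REDD1 and tubulin. In the legend, give the dose and time, and state that REDD1 fell as expected for an acute translation block.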